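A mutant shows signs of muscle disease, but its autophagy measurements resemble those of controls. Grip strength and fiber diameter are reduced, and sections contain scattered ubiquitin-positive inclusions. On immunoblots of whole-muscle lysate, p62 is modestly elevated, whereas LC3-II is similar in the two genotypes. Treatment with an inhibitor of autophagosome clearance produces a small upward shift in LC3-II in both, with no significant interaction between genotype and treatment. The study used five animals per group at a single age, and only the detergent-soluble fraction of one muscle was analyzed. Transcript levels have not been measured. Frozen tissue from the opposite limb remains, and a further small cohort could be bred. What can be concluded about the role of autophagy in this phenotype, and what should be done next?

The role of autophagy remains unresolved. The inclusions and raised p62 suggest disturbed protein quality control, but could reflect impaired clearance, increased production of damaged protein, or p62 induction. The flux test does not establish normality, because the inhibitor barely worked even in controls and five animals per group gives little power to detect an interaction. The soluble fraction may also miss most of the aggregated p62.

I would use the frozen tissue before breeding more animals.

1. Reserve a piece for sections, then blot detergent-soluble and insoluble fractions for p62, NBR1, ubiquitin and LC3, dissolving the pellet in 2% SDS or 8 M urea. Insoluble accumulation would show what the first analysis missed.
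2. Measure Sqstm1, Map1lc3b, Gabarapl1, Fbxo32 and Trim63 transcripts. More p62 protein with unchanged mRNA favors reduced clearance, whereas a parallel rise suggests induction.
3. Stain for p62, ubiquitin, LC3 and LAMP1, comparing affected and unaffected fibers, since a focal defect disappears in bulk lysate. Add desmin or myotilin to look for myofibrillar aggregates.
4. Validate the blockade in a few fed wild types. Colchicine at 0.4 mg/kg/day intraperitoneally for two days usually raises LC3-II clearly, though not in every laboratory. Do not increase the dose, since 0.6 mg/kg can be lethal. If the rise stays small, pilot fasting during treatment to induce autophagy, and add fasted vehicle and colchicine groups if it works. These may reveal a difference, but only in induced flux. Get ethical approval, keep the fast short with water available, and monitor weight closely, as weak mutants may not tolerate it.
5. Repeat with both genotypes given vehicle or inhibitor, sizing groups from your variance, probably at eight to ten each. Collect an affected and a spared muscle, and report the interaction with its confidence interval. If numbers are tight, choose one age near onset, when changes are less likely to be secondary.

A smaller inhibitor-induced rise in mutants, together with cargo accumulation, would support impaired autophagy. If flux is convincingly normal, turn to selective autophagy, chaperones such as BAG3, proteasome activity or an aggregation-prone protein. Showing causation would require that restoring clearance improves the phenotype.

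For now, you can report that the mutant has a myopathy with ubiquitin-positive inclusions and modest p62 elevation, and that flux measurements were inconclusive.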